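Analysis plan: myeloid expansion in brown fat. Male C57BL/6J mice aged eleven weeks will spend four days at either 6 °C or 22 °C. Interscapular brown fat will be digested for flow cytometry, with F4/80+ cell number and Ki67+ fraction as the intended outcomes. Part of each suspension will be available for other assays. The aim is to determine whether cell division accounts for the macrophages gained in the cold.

Cycling will be assigned to a cell type before it is used to explain any change in numbers. At this time point, lipid-handling and interferon-responsive macrophages appear, while immune proliferation transcripts sit mainly in monocyte-derived and type 1 dendritic cells. The monocyte-derived subset also expands and expresses Adgre1, which encodes F4/80, so parallel increases in the two flow outcomes would not demonstrate macrophage division.

The spare suspension will go to single-cell RNA sequencing. Clusters will be annotated as monocyte-derived dendritic cells (Cd209a), type 1 dendritic cells (high Irf8, Naaa), resident macrophages (Folr2, Mrc1) or lipid-handling macrophages (Trem2, Gpnmb). Adgre1 will then be overlaid with Birc5 and Mki67, and cycling attributed to whichever clusters carry the proliferation transcripts.

Because sequencing could miss cycling macrophages or group them with dendritic cells, a weak macrophage signal will not be read as proof that they never divide. Counts and Ki67 values resting solely on F4/80 will be reported for "F4/80+ myeloid cells". Division will be offered as an explanation for macrophage gain only if the cycling cells are identified as macrophages.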